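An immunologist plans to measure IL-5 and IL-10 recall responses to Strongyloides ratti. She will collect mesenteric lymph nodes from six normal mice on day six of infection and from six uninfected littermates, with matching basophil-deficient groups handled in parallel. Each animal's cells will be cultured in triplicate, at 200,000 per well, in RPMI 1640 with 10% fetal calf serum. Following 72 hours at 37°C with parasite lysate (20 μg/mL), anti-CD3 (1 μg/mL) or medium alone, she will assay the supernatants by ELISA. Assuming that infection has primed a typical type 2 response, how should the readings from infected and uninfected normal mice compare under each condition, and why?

I'll start with how many cells can respond. Of 200,000 node cells, roughly 60,000 will be CD4 T cells. Worms reach the intestine around day three, so day six allows early priming. If roughly 0.1 to 1% recognise lysate, I have 60 to 600 responders per well. Is that enough? At a rough 0.1 to 1 pg per responder over three days, including its progeny, a midrange yield in 200 µL is a few hundred pg/mL, against ELISA limits of tens. The weakest wells could be marginal, but typical priming should be detectable.

I also wonder whether anti-CD3 could exhaust the medium or erase the difference by activating everything. I start at about a million cells per mL, with roughly 2 µmol of glucose per well, and most proliferation comes late. That should last 72 hours. Naive T cells proliferate but make little IL-5 or IL-10 in that time, whereas primed effectors secrete promptly, so the difference should survive. Strong supernatants may simply need dilution.

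Could lysate trigger innate IL-10? It might, but matching the primed response would take substantial stimulation of B cells or the few myeloid cells, and the uninfected wells measure that background.

I therefore expect both cytokines to be clearly higher in infected mice with lysate, reflecting antigen-specific recall, while uninfected cultures stay near background. Anti-CD3 should also give higher readings in infected mice, usually exceeding those with lysate because it recruits effectors of every specificity, with modest output from uninfected mice. Medium alone should be low in both, perhaps slightly raised after infection.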